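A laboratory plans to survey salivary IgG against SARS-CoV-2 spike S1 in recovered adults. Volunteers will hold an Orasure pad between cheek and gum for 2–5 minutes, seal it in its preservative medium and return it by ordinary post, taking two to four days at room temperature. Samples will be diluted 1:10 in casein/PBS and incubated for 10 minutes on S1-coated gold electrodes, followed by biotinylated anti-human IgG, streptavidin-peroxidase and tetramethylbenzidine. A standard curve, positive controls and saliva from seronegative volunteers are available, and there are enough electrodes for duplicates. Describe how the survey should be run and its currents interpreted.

If this survey gave falsely low results despite perfect controls, I would look at what happened before the samples arrived. Could IgG have degraded in the post? Saliva contains proteases and bacteria, but IgG is robust, and this preservative is designed to keep oral antibodies stable at ambient temperature for weeks. Losses over two to four days should be small and matter only to borderline samples.

I would next suspect a poorly collected pad, which would look negative while every standard worked. That is plausible for occasional volunteers, although the cheek and gum position favours IgG-rich fluid. Measuring total IgG in negative samples would identify those cases.

I would therefore run the survey as planned, postal return included. I would collect the seronegative saliva with the same device, prepare standards in matching diluted medium, and run duplicates with controls, consistent timing and washes between reagents. I would set the cutoff beforehand from the seronegatives, for example three standard deviations above their mean. Larger current magnitudes mean more bound anti-S1 IgG, which I would convert using the standard curve, diluting saturated samples further. I would read positives as salivary antibody from infection or vaccination, and negatives as undetectable antibody, which does not exclude past infection.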